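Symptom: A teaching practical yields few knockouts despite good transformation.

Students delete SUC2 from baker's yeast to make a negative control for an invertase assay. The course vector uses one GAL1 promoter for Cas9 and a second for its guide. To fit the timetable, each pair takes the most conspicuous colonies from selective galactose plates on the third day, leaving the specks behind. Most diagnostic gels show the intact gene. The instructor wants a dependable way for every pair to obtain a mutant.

Move the picking session to day four or five and have students take the small colonies. Although SUC2 is unnecessary on galactose, making Cas9 and mending its cuts slows growth. Meanwhile, recombination between the vector's duplicate GAL1 promoters tends to give fast-growing, poorly edited colonies, probably because the marker survives while some editing machinery is lost. Early picking steers the class toward those failures.

Spread cells thinly so that competition does not set colony size, and incubate at 30°C. Have students label each pick by size, test it with primers flanking the entire donor region, and submit only unambiguous deletion bands for sequencing. A small colony can still be unedited.

Before term, genotype a dozen small colonies and a handful of large ones. Support for this rule covers only a few similar plasmids, so check the difference with yours. If p is the edited share of small colonies, assign each pair n = ln(0.05)/ln(1 − p) picks, rounding upward, for a 95% chance of success. If half are edited, five will do.

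Should a clone remain slower than its parent after losing the vector, suspect another cause, such as a petite mutation.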